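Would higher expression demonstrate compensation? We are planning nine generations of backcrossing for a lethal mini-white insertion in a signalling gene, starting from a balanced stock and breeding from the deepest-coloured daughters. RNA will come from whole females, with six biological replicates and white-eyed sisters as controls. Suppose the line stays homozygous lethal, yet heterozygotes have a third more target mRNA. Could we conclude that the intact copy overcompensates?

Best answer: Look first at how those animals would have earned the name "heterozygote". They would descend from repeated selection for the most intense form of a marker. Intensity depends on where a marker lands and how many copies there are, so such selection can exchange the intended copy for an unsuspected one as they recombine apart.

Your deepest-coloured daughters might thus have two intact copies of the gene and a transposon somewhere else. You would be explaining compensation for a mutation that they don't have. It is tempting to assume that a wrong line would look wild type, but the red derivative of jeb[k05644] lacks the allele, is still homozygous lethal, and overexpresses jeb by about a third. Nobody knows why. The paler, orange derivative is the real mutant, with about a quarter less transcript.

You could conclude nothing about compensation without a junction PCR, using one primer in the element and one in your gene. A negative result, with working controls, means going back to the original stock. Better still, separate all shades from the outset and genotype each founder after breeding, without assuming that either dark or pale is right. Measure RNA once a positive line gives a single shade and passes a final junction test.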